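A hasty reader would assume that streptomycin, which blocks protein synthesis in chloroplasts, cannot affect a leaf enzyme made outside them. Yet it slows that enzyme's removal of the protective pigment zeaxanthin, possibly through stalled photosystem repair. Routine fluorescence readings can miss this, so the pigment must be measured.

Similarly, clodronate liposomes placed in a mouse's abdomen to kill local macrophages travel on and destroy most liver macrophages, even at low doses. Counting abdominal cells cannot reveal it. By different routes, both treatments reach beyond their targets, unseen by the usual measurement.

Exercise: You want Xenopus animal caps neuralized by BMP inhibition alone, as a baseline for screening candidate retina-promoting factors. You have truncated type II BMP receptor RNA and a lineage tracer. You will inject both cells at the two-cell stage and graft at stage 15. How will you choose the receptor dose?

Solution: The baseline depends on a blocker doing exactly one thing. Confirming its intended action cannot establish that, because coupled processes may change unobserved. Here neural markers correspond to the abdominal count, and Activin/Nodal–Smad2 signaling to the unsampled liver. The receptor can suppress Smad2 at doses that only partly block BMP, probably through shared ligands and receptor partners. Since dual blockade promotes retina, the baseline could be inflated, and candidates acting through Smad2 inhibition missed.

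Not all laboratories agree, so measure the overlap yourself. Inject 0, 30, 60, 125, 250 and 500 pg per cell in three clutches. At stage 15, blot 20–75 µg of protein for phospho-Smad1/5/8 and phospho-Smad2, with total Smads and a loading control. Reject doses that push phospho-Smad2 below control variation. As with the liposomes, lowering the dose may never give selectivity, and you would then need another reagent. If the screen moves beyond frog caps, compare baselines with and without Activin/Nodal inhibition, since sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells.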